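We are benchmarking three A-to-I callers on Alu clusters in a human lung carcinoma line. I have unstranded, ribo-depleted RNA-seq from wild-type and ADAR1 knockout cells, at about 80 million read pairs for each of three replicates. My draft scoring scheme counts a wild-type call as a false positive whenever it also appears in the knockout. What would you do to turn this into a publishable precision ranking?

Add an ADAR1/ADAR2 double knockout and judge false positives against that. Even in non-neural cells, ADAR2 can maintain nearly half of clustered Alu editing, mostly intronic and spread over most edited transcripts. Your scheme would count it as error and punish the most sensitive caller.

1. For each caller, pool wild-type replicates, merge matching mismatch types within 100 nucleotides, and require five sites. Include A-to-G and T-to-C.
2. Compute E = G/(A+G), or its complement, over identical regions in all genotypes, setting aside poorly covered ones.
3. Score clusters as true when 1 − E(double)/E(wild type) ≥ 0.85, false when essentially unchanged, and otherwise ambiguous. Report true/(true + false) with the ambiguous count.
4. Run C-to-T and G-to-A through the same pipeline, tuning until they form only a few percent of accepted clusters.

Reserve your existing knockout for measuring ADAR1 dependence. Findings differ among groups, so also call each knockout independently. Any excess of editing-type clusters over controls reveals surviving editing, and the double knockout should show none.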